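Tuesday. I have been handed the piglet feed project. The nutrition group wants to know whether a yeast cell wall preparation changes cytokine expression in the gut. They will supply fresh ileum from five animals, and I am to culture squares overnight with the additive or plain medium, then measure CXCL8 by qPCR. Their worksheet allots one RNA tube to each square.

I need two tubes each. Villi can detach overnight and carry off the entire detectable response, leaving a square that looks inert. I'll pool the medium with cold rinses of tissue and well, spin at roughly 500 × g for five minutes at 4 °C, and immediately lyse that pellet separately, since mixing would dilute its signal. I'll match treated and control squares within each piglet for Peyer's patch content, which may affect villus responses. I'm extrapolating from mice, so I'll first inspect a pilot pellet for villi.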